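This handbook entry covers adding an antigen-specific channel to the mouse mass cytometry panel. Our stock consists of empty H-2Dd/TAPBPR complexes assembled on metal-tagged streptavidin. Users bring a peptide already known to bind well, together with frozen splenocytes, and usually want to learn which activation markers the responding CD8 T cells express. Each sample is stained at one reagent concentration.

1. Load overnight at 4 °C, using a 10:1 molar ratio of peptide to MHC monomer. Even excellent binders leave TAPBPR attached after an hour, roughly doubling or tripling the reagent needed.
2. Block with biotin, then pass about 1,000 volumes of PBS through a 100 kDa filter holding the tetramer. This clears freed chaperone but cannot strip bound chaperone.
3. Compare the retentate with unloaded stock by SDS-PAGE, because staining at one concentration can conceal poor loading.
4. Release the reagent only once the 45–50 kDa TAPBPR band has vanished. Peptides may differ, so extend loading if necessary.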